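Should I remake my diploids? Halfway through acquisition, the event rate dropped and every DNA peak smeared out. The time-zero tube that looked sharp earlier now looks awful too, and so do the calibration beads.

No, keep your diploids. The beads have gone bad too, which puts the fault in the cytometer. A falling event rate with broad peaks most likely means a partial clog, followed by air in the flow cell or a sheath pressure problem.

Put your samples in the dark at 4°C and work through these, checking beads after each:

- Look at the tanks first, as it takes seconds. Refill the sheath, empty the waste, reseat the caps and check for a cracked sample tube or poor seal. If the sheath ran low, air is the likely cause.
- Remove the sample, bleed any air from the sheath filter, and prime or degas two or three times. Quick recovery suggests a bubble or loose debris.
- For a clog, run 10% household bleach, or the manufacturer's cleaner, on high for 5 to 10 minutes, then water for the same time. Rinse thoroughly, because residual bleach destroys fluorescence.
- If fresh beads are still broad after two rounds, ask the facility manager to check the sample probe, pressure and laser alignment. A normal event rate with persistently poor peaks points toward optics or a dirty flow cell.

Resume once the bead CV is back to its usual value, typically under about 3% for alignment beads, and your time-zero tube looks sharp again. Briefly sonicate the samples and pass them through 35 to 40 µm mesh just before loading, since clumped cells are a common source of blockages. Run on low, at a few hundred events per second.

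Plot DNA fluorescence against time in the files you already collected to see when the trouble began, as it can start before it becomes obvious. Discard everything from that point. If you have enough material, rerun the whole series in one sitting so peak positions are comparable.

If the instrument needs service, ethanol-fixed cells keep for weeks at 4°C, and stained samples are usually fine the next day.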